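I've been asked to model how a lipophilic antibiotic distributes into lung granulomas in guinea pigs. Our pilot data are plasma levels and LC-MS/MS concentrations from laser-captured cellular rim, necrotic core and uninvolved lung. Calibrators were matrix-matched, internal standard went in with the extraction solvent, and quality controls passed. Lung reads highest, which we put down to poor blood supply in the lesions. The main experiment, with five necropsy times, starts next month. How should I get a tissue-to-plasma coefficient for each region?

The usual approach is to fit the microdissection values as they stand, which assumes that drug is recovered fully from every region. Recovery can differ severalfold between tissues, so the richest region may even read lowest. Your quality controls would still pass, because spiked drug skips sectioning and dissection and does not test the release of tissue-bound drug.

The essential change is at necropsy.

1. At every time point, reserve uninvolved lung and cellular lesions from each animal for conventional homogenization as well as microdissection. Trim adjoining lung from the lesions.
2. Check stability in each matrix under your real handling conditions, and keep time at room temperature short. Speed alone may not close the gap.
3. Calculate f = microdissected concentration / homogenate concentration, separately for lung and lesion. Begin with the geometric mean of the per-animal ratios and its confidence interval.
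4. Fit both sample types jointly with dC/dt = k × (R × Cplasma − C). Here C is tissue concentration, k is the equilibration rate constant, and R is the coefficient you want. For each tissue, predict homogenates as C and microdissected samples as f × C.
5. Divide microdissected values by their own f. The lesion-to-lung ratio becomes the raw ratio × f(lung) / f(lesion), with uncertainty from both factors.
6. If cores cannot be isolated by hand, borrow the cellular lesion factor. Declare this assumption, and see whether other plausible values alter your conclusion.
7. Plot both sample types by tissue and time, before and after correction. Persistent systematic gaps suggest that a constant factor is inadequate. If the methods agreed from the start, skip the scaling.

In the report, say which values were scaled and that whole lesions are not anatomically identical to rims. Hold back the blood supply explanation for now. The pilot shows that drug arrives in these regions, but cannot rank them.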